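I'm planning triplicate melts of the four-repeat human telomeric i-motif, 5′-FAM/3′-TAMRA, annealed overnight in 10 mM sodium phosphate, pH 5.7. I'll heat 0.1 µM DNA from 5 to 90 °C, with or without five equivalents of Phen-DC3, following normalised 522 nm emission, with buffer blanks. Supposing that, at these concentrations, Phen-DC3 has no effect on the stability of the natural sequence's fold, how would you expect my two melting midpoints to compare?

The melt reports the separation of FAM from TAMRA on a modified oligonucleotide. Folding holds the dyes close and quenches FAM, while unfolding raises emission at 522 nm. Equal midpoints would follow from the supposition only if Phen-DC3 treated the labelled molecule as it treats the natural sequence.

That is doubtful here. Phen-DC3 is a large, flat, aromatic dication that binds by stacking. An i-motif offers it little comparable to a G-quartet, but the labelled fold brings two large aromatic dyes together at neighbouring ends, with FAM also contributing negative charge. This can create a binding site that the natural DNA lacks, and 10 mM phosphate does little to screen the attraction. A ligand that binds the paired dyes and adjacent bases better than the separated ends will hold the labelled fold shut. With 0.5 µM ligand, micromolar affinity would be enough to shift the midpoint measurably. Buffer blanks contain no such site, and normalisation cannot remove a real change in the labelled molecule's stability. Any temperature-dependent quenching by bound ligand could distort the curve further.

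The acidic buffer is a smaller concern. FAM is partly protonated and dimmer at pH 5.7, but both samples share that handicap, and phosphate pH changes little on heating. It should mainly affect signal and baselines.

The likeliest result is therefore a higher apparent midpoint with Phen-DC3, even though the natural fold is unaffected. The size cannot be predicted reliably, but several degrees or more would be unsurprising, and should not be read as stabilisation of the native i-motif. The useful check is to melt unlabelled and labelled DNA, each with and without ligand, by CD near 287 nm or absorbance at 295 nm, keeping concentrations as close to the fluorescence assay as sensitivity allows. A shift confined to the labelled DNA would identify the dyes as its cause.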